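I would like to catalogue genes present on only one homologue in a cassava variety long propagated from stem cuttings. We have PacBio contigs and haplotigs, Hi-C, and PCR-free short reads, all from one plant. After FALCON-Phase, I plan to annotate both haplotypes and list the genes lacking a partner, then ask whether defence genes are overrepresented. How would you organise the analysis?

Your survey treats absence as evidence, so first establish that the software has not created absences. FALCON-Phase's default placement removes contig and haplotig ends that fail to align, and tens of megabases can go, including heterozygous sequence. You could lose a hemizygous gene outright, or lose one allele of an ordinary gene and call it hemizygous. Nobody can yet generalise this loss beyond the one cassava assembly in which it is known.

1. Use unzip-style output throughout. Pseudohaplotype output copies primary sequence into gaps in the alternate haplotype, which can make hemizygous regions appear homozygous. It also inflates combined length.

2. Before phasing, sum the lengths of primary contigs and haplotigs, and run Merqury with your short reads.

3. Phase with default placement and mincing, then measure again, keeping a separate total for unplaced haplotigs. Length and completeness should stay level, and the heterozygous peak of missing k-mers should not rise.

4. Keep the default if the loss is slight or merely redundant. If the trimmed ends carry away unique k-mers, alter coords2hp.py to include each haplotig from end to end. Rerun and verify that the k-mers are restored.

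5. Validate rescued ends with spanning reads, since their location and phase remain unproven. Failure to align might reflect a structural difference, but repeats, fragmented contigs or wrong pairings could also explain it.

6. Align the haplotigs, confirm that they pair with the expected primary contigs, and identify candidate genes. Map reads to the haplotype carrying each candidate and look for roughly half the usual depth across it.

Call a gene hemizygous only when both alignment and reads support it. Then test for enrichment against the genes in haplotig-covered regions, because those are the only regions your survey describes.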